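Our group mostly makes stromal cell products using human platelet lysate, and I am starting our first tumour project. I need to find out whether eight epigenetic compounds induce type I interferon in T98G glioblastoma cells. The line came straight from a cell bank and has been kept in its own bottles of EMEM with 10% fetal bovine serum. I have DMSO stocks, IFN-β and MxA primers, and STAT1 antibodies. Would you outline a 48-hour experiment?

The usual approach is to keep the growth medium and compare each compound with matched solvent. Its flaw is that any stimulation from the medium is built into the control. That matters for cells grown in human platelet lysate, which can activate interferon signalling even at 2.5%. Your T98G cells, however, came from the bank into fetal bovine serum, and the lysate belongs to other projects. The usual design is right, and you need no adaptation period or second medium.

1. Expand and freeze an early-passage bank, confirm that it is free of mycoplasma, and reserve one serum lot for the experiment.
2. Seed all wells at the same density, low enough that controls will not be overgrown at 48 hours. Let the cells attach overnight.
3. Prepare several concentrations of each compound in the normal medium. Keep DMSO the same in every well, including the vehicle wells, ideally at 0.1% or less.
4. Include added interferon as a positive control for phospho-STAT1 and MxA. Use transfected poly(I:C), alongside a reagent-only control, to show that the cells can induce IFN-β.
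5. Harvest RNA and protein at 6, 24 and 48 hours, with vehicle wells at each time. Measure viability in parallel so that you can recognise doses that mainly kill cells.
6. Blot phospho-STAT1, total STAT1 and a loading control. Measure IFN-β and MxA mRNA with a reference gene that your compounds do not shift.
7. Calculate ΔCt as target Ct minus reference Ct, and ΔΔCt as treated ΔCt minus the time-matched vehicle ΔCt. Fold induction is 2^(−ΔΔCt). If IFN-β is undetectable in vehicle wells, report its appearance without assigning a precise fold change.
8. Repeat with three independent cultures and run statistics on the ΔCt values.

Follow up compounds that reproducibly raise both the transcripts and phospho-STAT1 at tolerated doses.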